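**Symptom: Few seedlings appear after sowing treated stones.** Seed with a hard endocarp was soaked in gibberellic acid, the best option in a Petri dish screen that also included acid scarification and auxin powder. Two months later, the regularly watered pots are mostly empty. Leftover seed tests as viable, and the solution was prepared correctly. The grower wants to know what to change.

**Action:** Bring back the rejected steps. Treatment rankings can reverse between closed dishes and draining soil, possibly because watering removes gibberellin before it penetrates an intact stone. That explanation is unproven, so check in your own pots. Sow about 70 seeds each with no treatment, each single treatment, acid plus gibberellin, and all three, however badly that combination screened. Scarify first, neutralize, wash and dry, then soak, dry and powder. Water normally for at least two months, and keep whichever treatment gives the most live seedlings per seed sown.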